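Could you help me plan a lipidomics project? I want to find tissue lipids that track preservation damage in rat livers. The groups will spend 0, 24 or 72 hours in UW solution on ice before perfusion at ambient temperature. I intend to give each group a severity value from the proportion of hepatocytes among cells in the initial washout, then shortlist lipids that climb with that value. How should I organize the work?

Change the sample behind your severity value first. Initial washout ranks 72-hour livers as less damaged than 24-hour livers, so your shortlist would favor lipids that peak at moderate injury.

Keep the first 100 ml out of the circuit. Run 400 ml of oxygenated, supplemented Williams Medium E in a loop through the portal vein at 21 °C, and measure the hepatocyte proportion after 3 hours. This restores the true group order. Record absolute numbers as well, since reduced release of other cells contributes to the higher proportions. Then screen your lipids against that group ranking.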